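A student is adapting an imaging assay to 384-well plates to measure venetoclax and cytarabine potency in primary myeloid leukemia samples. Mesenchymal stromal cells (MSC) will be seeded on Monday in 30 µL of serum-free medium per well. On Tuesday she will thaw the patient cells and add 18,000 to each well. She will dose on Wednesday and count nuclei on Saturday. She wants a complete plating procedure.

**1. Which medium should carry the patient cells, and why?**

She should use MSC-conditioned screening medium. Leukemia cells in fresh medium can detach the monolayer, producing clumps that defeat nuclear counting and distort potency estimates. On the preceding Saturday, she should rinse separate, 70% confluent MSC dishes with PBS and add serum-free medium. On Tuesday, she centrifuges that medium and uses the supernatant immediately, undiluted.

**2. What volume and density should she dispense?**

She keeps the existing 30 µL and gently adds 15 µL, so conditioned medium makes up one third of the total. The density is 18,000/15, or 1,200 cells/µL. This plate adaptation is untested, so she should titrate cell numbers for continuous stroma and separable nuclei.

**3. How will she know that it worked?**

She should inspect cocultures for holes on Wednesday and Saturday, check vehicle wells for low MSC counts and scattered replicates, and repeat strongly detached screens. Because the size of the benefit is uncertain, she should also plate several samples in both media. Where both layers hold, potencies should agree about as closely as independent repeats.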